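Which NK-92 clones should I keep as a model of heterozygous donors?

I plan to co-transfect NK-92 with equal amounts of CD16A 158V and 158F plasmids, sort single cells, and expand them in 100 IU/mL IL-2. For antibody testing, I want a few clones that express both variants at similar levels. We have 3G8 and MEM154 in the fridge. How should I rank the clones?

Most people would start by measuring total CD16 with 3G8 and V with MEM154, keeping clones with an intermediate ratio and discarding dim ones as F-only. That could throw away your best clones. NK-92 plasmid transfectants stain weakly with MEM154 even when V is their only variant, and V and F separate badly. Nobody should count on the ratio either, as it is unproven even for typing single-variant lines.

Use deep sequencing of cDNA. Equal plasmid input does not guarantee equal expression, and finding both constructs in a clone's DNA doesn't tell you their output.

Make cDNA from DNase-treated RNA, amplify across codon 158 with primers shared by both variants, and calculate V reads / (V reads + F reads). Check that known genotypes give the right bases and that your no-template and no-reverse-transcriptase controls are clean.

That fraction describes transcripts, so also stain with 3G8 to confirm surface receptor, bearing in mind that it cannot apportion the protein between variants. Keep the clearly 3G8-positive clones whose V fraction is closest to one half.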